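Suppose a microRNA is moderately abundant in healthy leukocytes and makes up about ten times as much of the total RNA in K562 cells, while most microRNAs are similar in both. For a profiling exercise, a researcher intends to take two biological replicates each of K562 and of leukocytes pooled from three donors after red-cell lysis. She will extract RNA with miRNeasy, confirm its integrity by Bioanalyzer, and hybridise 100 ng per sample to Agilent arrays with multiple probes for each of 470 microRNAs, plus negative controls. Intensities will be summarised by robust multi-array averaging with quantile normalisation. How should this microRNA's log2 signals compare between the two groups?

The first thing I'd check is whether both samples fall within the array's working range. As a rough estimate, microRNA makes up 0.01% of total RNA, so 100 ng contains about 10 pg, or a little over a femtomole. A moderately abundant species at 0.1–1% of that pool contributes roughly 1–15 attomoles in leukocytes and 10–150 in K562. These arrays respond over about four orders of magnitude, from below an attomole to around a femtomole, so neither amount should vanish into background or saturate the probes. Background left in the signal can still trim the ratio. If it equalled a fifth of the specific leukocyte signal, tenfold would read as 8.5-fold, or 3.1 log2 units instead of 3.3.

Technical variation could also produce a difference that isn't in the cells. However, sequence-dependent labelling and probe affinity apply to the same molecule in both groups and largely cancel. Variation between arrays for a well-detected microRNA is typically a few tenths of a log2 unit. It would have to be about ten times larger to create or erase this difference, which is unlikely with intact RNA, identical extraction and several probes.

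Quantile normalisation deserves a thought because it forces every array to share one intensity distribution, which would mislead if K562 had a global shift in microRNA content. Here most microRNAs are similar, so this one simply moves up the ranking. It may be somewhat compressed if it lands among the few brightest species, but starting from moderate abundance leaves it room to rise.

The microRNA should be clearly higher in both K562 replicates than in both leukocyte replicates, by about 3 log2 units. The ideal value is 3.3, and mild compression makes roughly 2.5–3.3 a reasonable expectation. That difference will reflect its real enrichment per unit of total RNA.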